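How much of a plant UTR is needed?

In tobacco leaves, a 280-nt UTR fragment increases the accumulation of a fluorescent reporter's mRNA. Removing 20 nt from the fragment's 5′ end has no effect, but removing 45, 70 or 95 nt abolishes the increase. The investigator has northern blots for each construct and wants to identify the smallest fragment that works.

These failures do not establish that the deleted sequence is required. A partly removed, dispensable hairpin may disrupt the core, and neighboring cuts can share that defect. Predict the fold, then make several cuts 5–10 nt apart just past the whole structure. Take the shortest reproducibly active fragment as the boundary, even when longer fragments fail. Stop only when deeper cuts, including removal of the next domain, stay inactive. How often activity returns is unknown, so test it directly. If it never does, keep the boundary at the 20-nt deletion.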